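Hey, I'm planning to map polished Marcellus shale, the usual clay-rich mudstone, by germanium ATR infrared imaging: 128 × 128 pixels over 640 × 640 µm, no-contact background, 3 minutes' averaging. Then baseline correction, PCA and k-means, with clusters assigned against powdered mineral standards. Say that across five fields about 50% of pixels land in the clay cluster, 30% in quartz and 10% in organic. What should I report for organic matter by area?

I start with what the germanium actually samples. Each pixel is 5 µm across, and the evanescent field reaches roughly a micrometre or less into the rock. Clay platelets are typically below 2 µm, and much Marcellus organic matter occurs as micrometre or submicrometre patches between grains. Most pixels will therefore contain mixtures, yet k-means gives each one a single label.

Could the errors cancel? I have no reason to expect it. Strong silicate bands dominate the spectra, while mature Marcellus kerogen has weak aliphatic C–H absorption. If the 80% of pixels labelled clay or quartz held just a tenth organic matter, I would miss eight percentage points, nearly the entire apparent result. Conversely, pixels labelled organic may be half mineral. Powder standards help name the clusters but cannot unmix them.

Then I consider polishing and contact. Soft organic matter can be recessed beside quartz, and even a submicrometre gap greatly weakens its signal, which the no-contact background cannot correct. Any polishing oil or mounting resin would add false C–H signal. Careful preparation can limit these effects, but it cannot remove the pixel mixing.

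I would not report 10% organic matter by area. I'd report that about 10% of pixels fell in an organic-rich mixed cluster at 5 µm sampling, with the true area fraction undetermined. For that number, I'd segment backscattered-electron images of the same fields after ion milling, without resin impregnation, and cross-check against total organic carbon converted to volume, allowing for kerogen's carbon content and lower density.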